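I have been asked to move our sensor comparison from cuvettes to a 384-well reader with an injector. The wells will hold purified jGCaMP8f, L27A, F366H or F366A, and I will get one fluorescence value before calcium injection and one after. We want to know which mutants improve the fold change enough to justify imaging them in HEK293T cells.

My main decision is what goes in the wells. With 2 mM magnesium, jGCaMP8f loses roughly three quarters of its range, as does L27A, while the F366 mutants lose much less. A plate without magnesium would compress those differences, and I might dismiss a worthwhile mutant.

I'll use 1 μM protein in 50 mM HEPES, 100 mM KCl, 5 mM EGTA and 2 mM MgCl₂, pH 7.5, at 20°C. I'll inject saturating CaCl₂ without shifting pH and calculate after/before, also noting final brightness because F366H is dim.

Why does the range shrink? That much is known: magnesium raises calcium-free fluorescence without raising the ceiling. Why F366H beats its parent inside HEK293T cells is less clear. Reduced magnesium sensitivity might account for it, but so might calcium affinity, resting activation or pH sensitivity, and my plate cannot separate them.

None of those answers would alter my plan. Purified ranges carry over to some cell types and not others, so I'll shortlist with magnesium and choose in our cells, alongside the parent and GCaMP6f.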